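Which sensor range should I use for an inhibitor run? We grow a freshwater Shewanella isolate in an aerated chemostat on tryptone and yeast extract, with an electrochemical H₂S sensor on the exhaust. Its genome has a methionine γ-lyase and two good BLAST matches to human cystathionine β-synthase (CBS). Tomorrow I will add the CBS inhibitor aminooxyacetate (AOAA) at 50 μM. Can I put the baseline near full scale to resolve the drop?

Leave plenty of headroom, because the signal may well climb. Your sensor sees production minus consumption, and bacterial CBS matches are often the cysteine synthases CysK and CysM, which consume sulfide by combining it with O-acetylserine. AOAA attacks their pyridoxal phosphate cofactor too. If your γ-lyase keeps working, more sulfide reaches the exhaust. A rich feed and a low dose do not rule this out.

Look up the annotated reactions of both matches first. If they are cysteine synthases, predict a rise and put the baseline low in the range. Hold airflow, stirring and pH constant, compare AOAA with a solvent addition, and divide by cell density. Confirm with methylene blue, then titrate, since higher doses may also inhibit the lyase.

To identify the target, run a cysK deletion and its complemented strain. Deletion should raise H₂S, complementation should reverse that, and AOAA should add little in the mutant.

The evidence comes from *S. oneidensis* alone, and CysK inhibition is inferred, so measure the effect in your isolate. A true sulfide-producing CBS could still give you a drop.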